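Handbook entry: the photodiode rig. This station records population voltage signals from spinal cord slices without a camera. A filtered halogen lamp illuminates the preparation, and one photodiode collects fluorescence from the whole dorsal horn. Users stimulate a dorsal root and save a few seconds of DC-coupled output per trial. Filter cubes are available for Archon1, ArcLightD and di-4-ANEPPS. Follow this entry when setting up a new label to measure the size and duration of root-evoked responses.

1. Record unstimulated trials at every site, matching the real trials in light and length, whatever the label's published photostability. Figures from laser-lit single cells do not predict drift when a detector pools lamp-lit tissue. Archon1 may fade most of the three, by several percent in seconds. Support for this ranking is thin, so measure it here.
2. Remove the dark offset and calculate 100 × (F_start − F_end) / F_start before filtering, which can hide drift. Log resting output and absolute loss too, so that dimness can be distinguished from greater light loss.
3. Measure an unlabeled slice with each cube. The photodiode also collects autofluorescence, a suspected but unconfirmed source of the fading.
4. Subtract the unstimulated trace and divide by resting fluorescence, because drift can exceed the response. If you subtract a fitted exponential instead, exclude response tails generously, since they last hundreds of milliseconds and are longer with ArcLightD.
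5. Try the correction on a fresh unstimulated trial. Whatever remains sets the size below which slow features cannot be trusted.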